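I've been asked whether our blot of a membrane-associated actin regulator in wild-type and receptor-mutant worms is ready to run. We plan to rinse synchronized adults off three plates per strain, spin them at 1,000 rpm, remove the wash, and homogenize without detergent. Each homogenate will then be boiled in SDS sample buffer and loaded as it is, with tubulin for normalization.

A spin and a discarded fraction make me pause. Whenever preparation throws away part of a target, and groups differ in how much goes, the remainder gives a false comparison. With detergent-free worm homogenates, a clearing spin this slow can remove much more of a membrane-bound protein from one genotype than another, so that relocation passes for a twofold loss.

For that to happen, the animals must be broken before something is thrown out. Our only spin collects intact worms, and all we remove is wash liquid. After homogenization, membranes and cytosol travel together into the gel, so the protein gets counted wherever it sat.

The plan is ready. I'll boil the homogenates, load about 25 worms' worth per lane, and compare the normalized bands across independent preparations as total abundance.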